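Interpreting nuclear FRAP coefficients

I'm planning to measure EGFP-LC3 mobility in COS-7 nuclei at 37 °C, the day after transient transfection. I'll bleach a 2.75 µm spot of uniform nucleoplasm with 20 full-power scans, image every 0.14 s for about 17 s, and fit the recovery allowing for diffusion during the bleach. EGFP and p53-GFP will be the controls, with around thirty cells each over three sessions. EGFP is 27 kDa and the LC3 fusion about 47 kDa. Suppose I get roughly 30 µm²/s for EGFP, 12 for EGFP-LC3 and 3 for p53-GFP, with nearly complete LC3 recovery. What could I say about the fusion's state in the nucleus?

FRAP gives an effective diffusion coefficient, which reflects both size and any brief binding. For compact proteins, diffusion scales with the inverse cube root of mass, so EGFP at 30 µm²/s predicts about 25 for a 47 kDa monomer. Your 12 is half that, more than a two-domain shape would reasonably explain.

Could overexpression be producing aggregates? Large deposits would show as bright spots or an immobile fraction, whereas you are measuring uniform nucleoplasm that recovers almost fully. Small aggregates would need to average around nine copies, which is unlikely for two such soluble domains, and excess protein tends to saturate binding partners, making recovery faster. Overexpression is therefore a poor explanation for the slowing.

You can say that nuclear EGFP-LC3 is mobile but does not behave as a free monomer. It probably either travels in a larger complex, roughly 400 kDa if compact, or binds transiently to slower nuclear structures. These recoveries alone won't distinguish the two. It is much less restrained than p53-GFP, which is slowed by DNA binding.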